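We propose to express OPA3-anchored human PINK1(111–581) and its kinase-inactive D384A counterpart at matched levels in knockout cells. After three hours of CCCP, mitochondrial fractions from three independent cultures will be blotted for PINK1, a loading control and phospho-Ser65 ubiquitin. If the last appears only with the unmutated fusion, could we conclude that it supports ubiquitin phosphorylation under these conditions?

**Review.** Placing an enzyme artificially raises the question of whether an early milestone is being mistaken for the result. In Hydra, gadolinium produces extra engulfing cups with no detectable gain in filled vesicles. Anchored PINK1 can similarly accumulate without detectable ubiquitin or Parkin phosphorylation, probably because activation needs the TOM import complex as well as the helix from Ile111. Published outcomes vary, so activity has to be checked.

That mistake requires a proxy, however, and this proposal relies on none. It measures the product itself, against an inactive control, with no endogenous PINK1 present. The conclusion would stand as worded, and I recommend proceeding unchanged.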